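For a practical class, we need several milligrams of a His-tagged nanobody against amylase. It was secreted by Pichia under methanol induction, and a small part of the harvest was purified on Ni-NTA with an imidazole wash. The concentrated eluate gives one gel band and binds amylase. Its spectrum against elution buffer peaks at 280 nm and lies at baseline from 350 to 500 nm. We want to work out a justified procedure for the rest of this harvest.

A stained gel and a spectrum arise from different properties of a sample. The gel displays polypeptides, whereas the spectrum sums everything that absorbs light. We can derive the required washes from that difference.

Proteins secreted by Pichia, particularly on methanol, sometimes carry a tightly attached yellow pigment. Since it follows the protein through salt and imidazole, a single band cannot establish its absence. At any wavelength, the blank-corrected absorbance is:

A = l × (ε_protein × c_protein + ε_pigment × c_pigment)

Here l is path length, ε is the absorption coefficient and c is concentration. A nanobody without a chromophore contributes essentially nothing between 350 and 500 nm, so in a clear solution that region reduces to:

A = l × ε_pigment × c_pigment

The pigment absorbs broadly around 400 nm. A peak there would call for washing the resin-bound protein with 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO), followed by 30 of detergent-free buffer.

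Our concentrated eluate, however, sits at baseline throughout that region. It follows that pigment is below detection without any treatment. LDAO would have nothing measurable to remove, while adding work and possible detergent carryover. The ordinary procedure is therefore the right one.

1. Dialyze the remaining harvest into PBS to ensure efficient capture.
2. Pass it over Ni-NTA in a gravity column.
3. Remove weakly bound proteins with 20 column volumes of 20 mM Tris, 150 mM NaCl and 20 mM imidazole at pH 8.0.
4. Raise the imidazole to 300 mM in the same buffer and collect the product.
5. Confirm the pool with the usual gel, spectrum and amylase-binding test.

This conclusion carries over because the sample and the bulk share one harvest and one purification procedure. A future fermentation deserves its own scan, but this material can go ahead to the class.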